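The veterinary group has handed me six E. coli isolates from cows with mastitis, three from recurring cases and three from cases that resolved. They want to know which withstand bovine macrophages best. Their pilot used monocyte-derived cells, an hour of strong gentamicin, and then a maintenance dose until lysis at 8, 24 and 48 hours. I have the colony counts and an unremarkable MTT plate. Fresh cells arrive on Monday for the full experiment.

I can't read those counts as killing yet. A bacterium that gets out alive dies in the maintenance drug and disappears just as a digested one does. Losing a tenth every two hours instead of a hundredth would open about a threefold gap in a day. MTT averages over the well, so it could miss scattered dying cells expelling bacteria. I need to count what comes out.

1. I'll wash and lyse baseline wells after the strong dose to get L0 for each isolate.
2. Every harvest gets its own wells, held on the maintenance dose.
3. Two hours before harvest, I'll wash at least twice and add drug-free medium, plating the final wash to check for carryover. No well goes overnight without antibiotic.
4. At harvest, I'll take all the supernatant before any washing and plate it, spinning it down if bacteria are sparse. That gives S per well.
5. I'll lyse and plate the same well to get L.

The two hours are provisional, because any division outside the cells would inflate S. How soon released bacteria restart is uncertain, and optical density is too insensitive to tell me. Beforehand, I'll incubate macrophage-free supernatant from each isolate in our medium and plate it every 20 minutes. If counts rise, I'll cut the window and confirm that I can still detect release.

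My table will list retention, L/L0, release fraction, S/(S+L), and total viable recovery, (S+L)/L0. I'll rank on retention with release beside it. Low values for both fit clearance, whereas low retention with high release leaves survival unresolved.

Adding S won't restore bacteria killed before the window, so an unchanged order doesn't exclude bias. I'll need several windows to estimate cumulative loss, and ideally live imaging to separate ejection from detached infected cells.

Evidence on release rates is thin and may not carry over to bovine cells or the udder. If all six show similarly low release throughout, the ordinary ranking will do.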